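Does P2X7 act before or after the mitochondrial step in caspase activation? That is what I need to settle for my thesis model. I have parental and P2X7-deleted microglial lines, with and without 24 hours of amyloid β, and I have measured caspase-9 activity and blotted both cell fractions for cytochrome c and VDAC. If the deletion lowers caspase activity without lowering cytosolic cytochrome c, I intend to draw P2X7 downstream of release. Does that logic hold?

That pattern could also arise with P2X7 upstream. The receptor appears to help load released cytochrome c into outgoing microvesicles. Parental cells could thus lose more from their mitochondria, export much of it, and finish with no more in the cytosol than the deleted line.

Establish release before placing your arrow. Let m be mitochondrial cytochrome c relative to VDAC, provided treatment doesn't shift VDAC. Find L = 100 × (1 − m_treated/m_untreated) separately for each line, then estimate parental minus deleted, with a confidence interval from independent repeats. A clearly positive difference supports a role at or before release, without excluding a later one. A tight interval around zero makes your downstream model more plausible.

The case for export is still thin, so test it on your next repeat, irrespective of LDH leakage. Recover floating cells from the chilled medium at 800 × g for 10 minutes, then vesicles at 10,000 × g for roughly 30 minutes. Probe the vesicles for cytochrome c, and for VDAC to reveal contamination. Unless cytosolic and vesicular gains explain the mitochondrial loss, check the residual medium and claim only net depletion.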